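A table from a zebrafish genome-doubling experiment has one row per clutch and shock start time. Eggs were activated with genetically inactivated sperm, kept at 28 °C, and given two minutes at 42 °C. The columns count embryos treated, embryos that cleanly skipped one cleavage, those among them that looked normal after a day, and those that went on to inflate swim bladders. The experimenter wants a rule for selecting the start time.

These counts arise from successive filters. Heat applied at time t first blocks the second centrosome duplication while DNA replication continues, leaving a fraction s(t) cleanly stalled. Of those, a fraction m(t) look normal at one day. Of these, a fraction b(t) inflate swim bladders at five to seven days. Yield per treated embryo is therefore

Y(t) = s(t) × m(t) × b(t).

Maximizing s would suffice if m × b were constant. It varies, however, because heat tolerance changes with stage, for unknown reasons. Stall type cannot substitute for it, since both one-cell and two-cell stalls can develop normally.

Tolerance is low during pronuclear convergence, highest between fusion and first prophase, and low again in early mitosis. The peak lasts roughly two minutes and lies near minute 18, so sampling only the conventional 13 and 22 minutes misses it.

The procedure follows. Locate the end of fusion in stained, unshocked embryos. Test starts two minutes apart around it, plus the conventional times, across several clutches. Estimate all three fractions and select the largest product. Better tolerance alone does not guarantee higher Y, so 18 minutes is a default to verify.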